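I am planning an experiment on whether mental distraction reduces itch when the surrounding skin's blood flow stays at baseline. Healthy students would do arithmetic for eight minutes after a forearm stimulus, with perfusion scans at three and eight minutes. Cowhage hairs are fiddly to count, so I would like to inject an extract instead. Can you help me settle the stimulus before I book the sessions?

Injecting cowhage turns the spicules' roughly 1 cm² response into a flare about tenfold larger. Inject BAM8-22 instead, for example 50 µL at 0.04 mg/mL, or use β-alanine.

That BAM8-22 dose avoids widespread flare through 3.5 minutes, but your task runs longer. Scan a few volunteers at baseline and both planned times, with vehicle and histamine controls. If histamine shows no flare, fix the imaging. If BAM8-22 itches and perfusion remains local throughout, book the full design. If it spreads late, shorten the task to three minutes.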